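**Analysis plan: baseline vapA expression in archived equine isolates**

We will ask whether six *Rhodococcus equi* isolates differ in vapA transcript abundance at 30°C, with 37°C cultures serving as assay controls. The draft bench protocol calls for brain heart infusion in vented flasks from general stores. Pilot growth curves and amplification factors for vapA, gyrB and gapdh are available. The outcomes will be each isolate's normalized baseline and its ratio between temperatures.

The phrase "vented flasks" leaves the material open and will probably be read as disposable plastic. Some plastics raise vapA mRNA at 30°C enough to reduce a contrast of over a hundredfold to a few fold. Because this varies between lots, a difference in flask stock could be mistaken for a difference between isolates. Normalization cannot remove it, so only cultures grown entirely in glass will enter the primary analysis.

**Cultures.** Starters will grow overnight in glass, in brain heart infusion near pH 7, at 30°C and 200 rpm. We will dilute them to an OD600 of 0.1, using 25 ml per loosely capped 250 ml glass flask. Each isolate will have three independent cultures at each temperature.

**Sampling.** We will confirm the growth curves in glass, harvest at a common growth phase, and check that pH has not fallen. RNA will be stabilized promptly, with live cells in plastic only for brief centrifugation.

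**Calculation.** For each gene, Q = A^(mean Cq in 30°C glass − sample Cq), where A is its measured amplification factor per cycle. Normalized expression is Q_vapA / √(Q_gyrB × Q_gapdh), provided both reference genes prove stable. Temperature ratios will use each isolate's own calibrator, while baseline comparisons will use one designated isolate's calibrator.

**Quality checks.** We expect low but measurable transcript at 30°C, no VapA on an immunoblot, and a temperature contrast on the order of a hundredfold. Our replicates will set the acceptance limits. A small contrast will prompt a check of the vessels before any assay change.

**Substitutions.** Before plastic is adopted for follow-up work, several flasks per lot must match glass at 30°C within replicate variation, at equal fill and shaking. Lot numbers will be recorded.

**Limits.** Evidence for the vessel effect is sparse, and its size in flasks or exponential cultures is unknown. We will therefore apply no fixed correction factor.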